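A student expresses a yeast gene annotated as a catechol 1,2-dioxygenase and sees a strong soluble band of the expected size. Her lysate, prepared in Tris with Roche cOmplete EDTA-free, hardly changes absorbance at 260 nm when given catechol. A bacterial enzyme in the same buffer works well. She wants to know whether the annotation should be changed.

**Why is it too early to change the annotation?**

Her protease inhibitor cocktail can cut a yeast enzyme's activity to a few percent. The bacterial control may simply be less sensitive. The hazard is established for only one enzyme, so she must test her own.

**What should she do next?**

She should split freshly harvested cells and lyse them cold at pH 7.5, with and without cocktail, using no EDTA. Because freezing and storage also cause false negatives, she should immediately follow absorbance at 260 nm in 50 mM Tris-HCl, pH 7.5, with 0.5 mM catechol at 20-25°C. She keeps her positive control and subtracts the empty-vector slope. Finally, she returns cocktail to part of the untreated lysate, matching the original dose and duration.

**How should she interpret the outcome?**

Activity gained by leaving the cocktail out and lost by adding it shows a functional gene masked by interference. Iron loading, tag position and alternative substrates become worth investigating if fresh lysate without inhibitors still does nothing.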